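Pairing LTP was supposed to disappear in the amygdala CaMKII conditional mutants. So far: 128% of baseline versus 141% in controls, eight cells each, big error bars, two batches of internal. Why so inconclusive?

Most likely it's underpowered. With a typical SD of 30 points, eight cells per group leaves about 32 points of uncertainty either side of your 13-point difference. Still, 128% hints that LTP survives. I'd check these in order:

1. Recording variability could hide an effect. Plot cells by internal batch, series resistance and time to pairing. Then use one batch, interleave genotypes blind, and pair within ten minutes of break-in to limit washout.
2. Deletion may be incomplete. With some drivers even reporter-positive cells escape, diluting the effect, and waiting longer may not help. Stain for CaMKII at your recording age. If loss is patchy, fill and stain recorded cells, then analyze them separately by CaMKII status.
3. The remaining potentiation may be drift or another mechanism. Add an unpaired pathway and test APV.

Aim for 15 to 20 cells from at least six mice per genotype, more if some escape deletion. That can detect abolition, but 13 points would take over 80 each.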